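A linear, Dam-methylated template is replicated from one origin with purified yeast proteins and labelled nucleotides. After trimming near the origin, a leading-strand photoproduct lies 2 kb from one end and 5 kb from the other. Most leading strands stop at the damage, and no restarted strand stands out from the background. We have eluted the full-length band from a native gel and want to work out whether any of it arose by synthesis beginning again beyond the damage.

Re-priming leaves a single-stranded gap, which can exceed 85 nucleotides and escapes restriction. Lagging-strand daughters can also resist cleavage at 20 nucleotides, but rarely across that whole span. Therefore, stagger three sites from 20 to 85 nucleotides downstream, and digest with DpnI plus the nearest one, two or three enzymes.

Both daughters are duplex farther downstream, so only their nascent strands distinguish them. On native-then-denaturing gels, choose the shortest window that removes Okazaki fragments but retains strands of 2 kb and 5 kb minus the gap. These distances are provisional, and shorter gaps are lost.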